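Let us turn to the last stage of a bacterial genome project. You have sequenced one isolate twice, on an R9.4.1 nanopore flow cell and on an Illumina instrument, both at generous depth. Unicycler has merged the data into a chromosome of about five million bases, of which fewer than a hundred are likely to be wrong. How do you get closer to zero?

Short reads can correct an error only if they can be placed on it reliably. A miscounted homopolymer in unique sequence is easy for them. A wrong base in one copy of a long repeat is hard, whereas a nanopore read can span that copy and anchor on either side.

So you begin with one round of medaka, using the model for your basecaller. Your nearly perfect genome now has errors in the low thousands. Anyone who graded each step separately would throw this version away. But the new errors are mainly of the easy kind. Pass it to NextPolish with your Illumina reads, and you can expect about half a dozen to remain. One round often does it, and four is the thorough choice. Leave out medaka, and you are stuck with several dozen.

Remember that the repeat explanation is likely but unproven, and that this advice is not established for R10 reads or across species. You also need deep, even Illumina coverage, or medaka's mistakes survive. Above all, judge a pipeline by what comes out at the end.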